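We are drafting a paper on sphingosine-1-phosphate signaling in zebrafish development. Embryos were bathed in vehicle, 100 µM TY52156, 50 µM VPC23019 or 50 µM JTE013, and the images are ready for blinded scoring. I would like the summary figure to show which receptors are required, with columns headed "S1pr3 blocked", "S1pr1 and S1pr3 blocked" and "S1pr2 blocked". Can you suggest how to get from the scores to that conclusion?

An antagonist's selectivity in mammals does not establish its target in a zebrafish embryo, so all three headings could be wrong. At your concentrations, the TY52156 column probably represents S1pr1 blockade. The VPC23019 column may represent combined inhibition of S1pr1, S1pr2, S1pr3a and S1pr5a. JTE013 does not rescue S1pr2 overexpression at your dose, so normal scores would not show that S1pr2 is dispensable.

Head the columns with drug names and doses, then build a table of which drug rescues which receptor. Inject the zebrafish receptor mRNAs individually at the one-cell stage, adjusting each until it gives a repeatable phenotype. Bathe siblings in each drug or vehicle from 5.5 to 24 hours post fertilization and record the share affected. Attribute a drug's effect to one subtype only when it rescues that subtype alone and a genetic knockout supports your finding.

Treat my predictions as provisional, because they come from limited phenotypic evidence. JTE013 might work with other timing or readouts, and your table will speak only for the receptors you include.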